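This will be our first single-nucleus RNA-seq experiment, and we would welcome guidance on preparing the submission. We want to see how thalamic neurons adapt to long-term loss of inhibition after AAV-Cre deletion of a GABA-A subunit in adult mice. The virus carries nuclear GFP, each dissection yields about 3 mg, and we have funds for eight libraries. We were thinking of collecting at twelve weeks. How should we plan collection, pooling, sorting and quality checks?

Before committing to twelve weeks, count neurons and check gliosis in a few mice at four, eight and twelve weeks. Prolonged disinhibition can kill neurons, leaving you sequencing survivors. Collect before any loss, and watch for seizures.

Make four knockout and four control libraries, ideally using Cre-injected wild-type littermates as controls. Pool three sex-matched mice per library. Dissect at a consistent time of day, snap-freeze and store at -80 °C.

Practice on spare tissue, then Dounce cold with RNase inhibitor, balancing groups across batches. Sort DAPI-positive, GFP-positive singlets, first confirming that GFP survives isolation. Aim to recover 8,000 intact nuclei per library at 30,000 to 50,000 reads each.

Expect mitochondrial reads below about 2%, remove doublets and ambient RNA, and analyze by pseudobulk. Verify deletion histologically, because 3′ reads may miss it.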